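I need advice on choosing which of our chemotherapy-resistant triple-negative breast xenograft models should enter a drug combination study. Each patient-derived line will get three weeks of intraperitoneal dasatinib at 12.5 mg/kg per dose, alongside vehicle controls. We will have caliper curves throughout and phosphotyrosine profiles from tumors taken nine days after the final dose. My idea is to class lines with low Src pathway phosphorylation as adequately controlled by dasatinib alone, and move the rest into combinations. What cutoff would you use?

In these models, dasatinib's targets remain less phosphorylated one to three weeks after dosing ends, even when the tumor has regrown during treatment. Any cutoff on that signal could therefore exclude the very lines that need a second drug.

Your day nine tissue is still well worth profiling, and you need no new animals to see the treatment's effect. Expect decreases in Src family kinases and their substrates, along with DDR1 and ephrin receptors. Use three to five flash-frozen tumors per arm for each line. After correcting loading, calculate log2(intensity / mean vehicle intensity) per site against that line's own controls, and test the difference with Benjamini–Hochberg adjustment. Kinase enrichment on the decreased phosphoproteins will show whether the pattern matches dasatinib. To describe a line as growing despite ongoing inhibition, you would also have to account for tumor size, protein abundance and cell composition.

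Make the selection from the caliper curves. Advance the lines that grow through treatment into the combination study, however low their Src phosphorylation is.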